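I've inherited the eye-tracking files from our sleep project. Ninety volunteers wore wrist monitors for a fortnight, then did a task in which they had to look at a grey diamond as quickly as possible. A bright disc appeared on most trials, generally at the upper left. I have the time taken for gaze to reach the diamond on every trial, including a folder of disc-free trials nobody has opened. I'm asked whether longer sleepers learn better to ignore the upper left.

My first impulse is to correlate sleep, Y, with S, the gaze time for discs elsewhere minus that for upper-left discs. But people whose eyes are easily pulled away have more room to improve. If sleep relates to that pull, I could mistake it for learning.

So I need the unopened folder. Capture, C, will be the time with discs elsewhere minus the disc-free time. I'll average correct trials and allot separate "elsewhere" trials to S and C, keeping their noise independent. Then I'll put intervals on the raw correlation and on (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], ideally from a hierarchical model, since C is noisy too.

Can I trust S at all? Eye tracking hasn't been shown to make it reliable, and a few extreme volunteers could flatter it. I'll plot odd against even scores, flag squared minimum covariance determinant distances over 13.8, and get split-half reliability and the correlations with and without those people.

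I'll only write "learning" if the link outlasts both checks. If reliability collapses, a null won't tell me anything about sleep.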